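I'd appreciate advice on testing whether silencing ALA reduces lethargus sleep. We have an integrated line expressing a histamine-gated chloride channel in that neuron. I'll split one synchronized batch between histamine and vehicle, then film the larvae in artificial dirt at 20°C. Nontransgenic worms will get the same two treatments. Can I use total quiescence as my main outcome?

Yes, you can. The time to distrust a normal total is when a mutant stock and its control have different ancestry, as with N2 and the *ceh-17* strain IB16, whose sleep loss stays hidden until it is outcrossed. Your treated and untreated worms come from the same batch of the same line, so they share whatever modifiers it contains. Backcrossing would add nothing to that contrast. Record the groups in parallel, use the nontransgenic pair to account for histamine itself, and go ahead with the totals.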